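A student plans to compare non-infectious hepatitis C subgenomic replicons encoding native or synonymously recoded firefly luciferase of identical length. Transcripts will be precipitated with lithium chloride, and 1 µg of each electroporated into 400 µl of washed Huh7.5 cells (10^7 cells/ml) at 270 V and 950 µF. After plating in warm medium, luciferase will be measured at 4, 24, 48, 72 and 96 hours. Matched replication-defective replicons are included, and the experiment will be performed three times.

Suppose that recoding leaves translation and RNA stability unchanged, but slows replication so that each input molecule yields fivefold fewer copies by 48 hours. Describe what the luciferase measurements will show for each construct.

The signal begins with transcript, so the first question is how much reaches the cytoplasm. Lithium chloride precipitation leaves most free nucleotides behind, and identical lengths mean that 1 µg contains essentially equal numbers of molecules. During electroporation, much RNA stays outside, some is degraded and some is lost with dying cells. These losses should not depend on synonymous sequence, but they do vary between cuvettes. To conceal or mimic the effect, delivery would have to differ about fivefold, consistently in one direction, whereas the likely variation is random and roughly twofold or less. The 4-hour reading also measures it, since that signal comes almost entirely from input RNA.

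Inside the cell, RNA is translated, degraded or recruited into replication. The first two rates are equal by assumption, and both constructs encode the same enzyme. Firefly luciferase turns over within hours, so early protein does not persist to mask later differences. Negative strands and sequestered positive strands produce no light, but the translated fraction should be similar for both constructs. Leftover input could compress the ratio if replication were barely above background, but an efficient replicon in Huh7.5 cells normally exceeds that background by far more than fivefold at 48 hours.

All four RNAs should therefore give similar signals at 4 hours. The two defective controls will then decay together towards background. The native replicon will pull away from its control by about 24 to 48 hours, while the recoded replicon will rise more slowly, with a smaller gap at 24 hours and about one fifth of the native signal at 48 hours, seen most cleanly after normalising each to its 4-hour value. At 72 and 96 hours the recoded signal will probably remain lower, although the gap may widen during continued amplification or narrow as the native replicon plateaus and the cells become confluent.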